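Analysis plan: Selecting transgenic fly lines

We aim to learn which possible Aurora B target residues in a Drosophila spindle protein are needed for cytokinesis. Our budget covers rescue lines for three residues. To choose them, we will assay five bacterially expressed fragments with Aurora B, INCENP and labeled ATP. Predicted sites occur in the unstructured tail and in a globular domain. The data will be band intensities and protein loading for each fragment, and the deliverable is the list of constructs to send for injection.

Before selecting any lines, we will reassay each negative fragment that contains predicted sites together with a shorter piece retaining those sites. A fragment can show no labeling while a piece of it labels efficiently, so ranking the first five lanes could leave an important residue out of the fly work altogether.

Site clusters will determine the boundaries, including in the globular domain. Pairs will be run at matched loading with a known substrate and, if obtainable, folded full-length protein. Because Aurora B labels itself, we will score only bands absent from kinase-dead, tag-only and no-substrate reactions.

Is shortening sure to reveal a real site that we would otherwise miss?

No. The effect is known from one pair of worm kinesin fragments with Aurora B, and our assays will check it for this protein. Its cause is unknown. Misfolding might hide a true site in the long fragment, or shortening might expose one that is normally inaccessible.

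Where both pieces label, we will retain the region and question the initial run. Where neither labels but the known substrate does, the region will become a reserve. Where only the short piece labels, we will retain it as a candidate. We will identify labeled residues by mass spectrometry or alanine substitution, and look for their phosphorylation in native protein from flies before describing them as real sites.

Each selected residue will be tested as alanine and glutamate versions in the null background, beside a wild-type transgene. If both mutants are expressed but fail while wild type rescues, we will conclude that the residue matters. That result alone will not show that it is phosphorylated.

The injection order will wait for the paired assays. We will then choose the three residues from all retained regions, and will not give the tail every slot merely because it labels most strongly.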